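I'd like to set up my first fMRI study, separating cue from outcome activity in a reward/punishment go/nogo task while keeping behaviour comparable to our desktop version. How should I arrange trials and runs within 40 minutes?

I'd use four runs of about eight minutes, each with 48 trials, 12 per condition. That leaves around eight minutes for a structural scan, field maps and short breaks.

Show the cue for about one second, keeping your desktop response deadline, then a jittered fixation of 2 to 6 seconds (mean 3.5), a one-second outcome, and an intertrial interval of 2 to 8 seconds (mean 4). The independent jitters and probabilistic outcomes are what separate cue from outcome activity. Before scanning, simulate several schedules and choose an efficient one, ideally with variance inflation factors below about 5.

Keep the contingencies, instructions and bonus unchanged, and show feedback on every trial. Omitting outcomes helps separate the signals, but can change learning, and blocks without feedback may raise measured Pavlovian bias because people press less for loss cues. If you need more separation, lengthen the jitter first, and pilot and score any such blocks separately. If you also need to separate anticipation from movement, add a delayed response target, accepting fewer trials and a bigger departure from a task where people respond to the cue.

Pilot the exact scanner timing on a desktop in 15 to 20 people, comparing all four learning curves with your existing data, since slower pacing can itself alter behaviour. On the day, give button-box practice with different images during the structural scan, so that early learning happens during the functional runs.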